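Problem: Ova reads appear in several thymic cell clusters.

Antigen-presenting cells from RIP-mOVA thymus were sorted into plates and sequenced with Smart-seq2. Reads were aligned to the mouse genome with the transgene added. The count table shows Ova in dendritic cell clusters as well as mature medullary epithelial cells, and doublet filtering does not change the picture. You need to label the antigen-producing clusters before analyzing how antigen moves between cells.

Action: Sort the positive populations again and measure each RNA strand separately. Prime one reverse transcription with the Ova reverse primer to copy sense RNA and another with the forward primer to copy antisense. Include enzyme without primer, and change to tagged primers if it gives substantial product. Run qPCR with standard curves, subtract that background, and record sense copies and their fraction of the total.

Reason: Smart-seq2 captures polyadenylated RNA of either orientation and produces unstranded libraries, so ordinary gene counts merge the two. Standard qPCR shares this weakness. Expect it to detect Ova in multiple RIP-mOVA subsets, but only in mature medullary epithelium in RIP-OVAhi. Restriction therefore cannot be borrowed from another line, a promoter or a tolerance experiment. Cleaner sorting and DNase will not remove a cell's own antisense RNA.

Confirmation: Antisense is only a candidate cause, and dendritic cells may truly express Ova. Validate the assay with nontransgenic cells and with in situ hybridization for sense RNA alongside cell markers. Label a population as acquiring antigen only if it lacks sense transcript and still stimulates specific T cells without added peptide.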